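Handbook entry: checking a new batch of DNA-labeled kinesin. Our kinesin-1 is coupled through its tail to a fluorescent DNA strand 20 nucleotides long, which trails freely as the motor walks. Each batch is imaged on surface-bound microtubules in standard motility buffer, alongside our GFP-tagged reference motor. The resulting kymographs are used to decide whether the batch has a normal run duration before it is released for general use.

1. Check the cargo's size. Kilobase DNA slows a detached motor's diffusion enough that unseen rebinding can merge runs. This 20-nucleotide strand is much smaller than the motor and barely changes its diffusion, so that concern does not apply.
2. Fit both sets of durations with the same minimum cutoff, so that missed short events affect them equally.
3. Compare the means directly, with confidence intervals and no correction. Drag is negligible, so expect agreement, and release the batch if it falls within the usual tolerance.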